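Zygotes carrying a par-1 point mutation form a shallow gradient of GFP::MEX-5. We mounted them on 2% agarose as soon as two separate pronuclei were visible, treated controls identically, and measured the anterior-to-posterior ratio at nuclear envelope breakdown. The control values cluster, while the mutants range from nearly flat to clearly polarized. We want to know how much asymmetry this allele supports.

Most people would subtract the genotype means, expecting mounting effects to cancel. But each ratio equals its undisturbed value plus a compression effect, so:

Measured difference = true difference + (mutant compression effect − control compression effect).

Controls generally tolerate a coverslip, whereas weak mutants squeezed while polarizing may not, so the bracket can persist. To shrink it, let embryos polarize in the uterus. For both genotypes, accept only those whose maternal pronucleus had begun migrating when the coverslip landed. Two visible pronuclei are insufficient. Evidence comes from one allele, so check yours by comparing early and late mounts.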